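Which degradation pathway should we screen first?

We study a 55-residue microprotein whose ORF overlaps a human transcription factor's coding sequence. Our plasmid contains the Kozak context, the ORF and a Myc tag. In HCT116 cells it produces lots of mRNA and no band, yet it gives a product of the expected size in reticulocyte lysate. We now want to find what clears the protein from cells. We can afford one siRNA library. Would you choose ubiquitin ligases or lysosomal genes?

Abundant mRNA with no band can arise when a protein is rapidly destroyed, but also when ribosomes scan past its start. An internal ORF can depend on native sequence far upstream of its Kozak context, sometimes enough to outweigh the AUGs in that sequence. Your construct removed it, so there may be almost no protein for a knockdown to rescue. Check that before buying either library. The first two steps matter most.

1. Set your plasmid beside two new ones: the ORF with all native sequence from the relevant transcript's 5′ end, and that version with upstream AUGs mutated. Use the intact leader for regulation, and try the mutated one for yield.

2. Measure protein and mRNA in HCT116 cells with the delivery method planned for your screen. A long leader's advantage can be clear with DNA, smaller with mRNA and reversed in extracts. Your lysate product is a useful size marker but doesn't establish synthesis in cells.

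3. Tag the product of a downstream AUG in another frame. Less microprotein and more downstream product at similar mRNA levels suggests skipping. Keep 3′ sequences identical, since a downstream extension can itself change expression.

4. See whether expression survives removal of the upstream AUGs. If so, it doesn't require reinitiation, whatever the natural transcript does.

5. Distinguish sequence from length using an unrelated, AUG-free leader of matched length and GC content, then make progressive 5′ deletions of the native leader. Watch yield as well as skipping, since they needn't improve together.

6. Mutate the microprotein's own start and confirm that the band disappears.

The evidence for this effect is narrow, its mechanism is unknown, and many small ORFs express well alone. If you recover a band, measure its turnover before planning a screen. If you don't, instability remains possible, and proteasome and lysosome inhibitors are a cheap next test.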